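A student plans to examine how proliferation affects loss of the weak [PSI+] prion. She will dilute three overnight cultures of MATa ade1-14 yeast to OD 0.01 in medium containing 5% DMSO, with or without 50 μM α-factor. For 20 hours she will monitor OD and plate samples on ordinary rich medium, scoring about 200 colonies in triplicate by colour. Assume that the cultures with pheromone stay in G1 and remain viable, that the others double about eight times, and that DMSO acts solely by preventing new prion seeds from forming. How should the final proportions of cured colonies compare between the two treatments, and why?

If DMSO only stops new seeds from forming, I have to get rid of the existing ones by sharing them among daughter cells. Eight doublings spread them over about 256 times as many cells. With random partitioning, the seedless fraction is roughly exp(−n/256), where n is the starting number per cell. Illustrative values of 50, 100 and 300 seeds give about 82%, 68% and 31% cured. Mothers tend to retain extra seeds, so these are rough figures, but a weak variant has relatively few seeds and eight doublings should be enough to show substantial loss.

The arrested cells keep their seeds. I do wonder about their continued enlargement, which can raise OD and lower seed concentration, but it leaves the number per cell unchanged. Once plated without DMSO or pheromone, they can resume both division and seed multiplication.

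Could inhibition linger after plating and cure them then? It would have to persist for several divisions to exhaust the seeds, whereas DMSO diffuses rapidly out of cells and into the agar. I wouldn't expect that to matter.

So I expect far more red, cured colonies from the cultures without α-factor, plausibly tens of percent to a majority, depending on the initial seed number. The arrested cultures should give almost entirely pink colonies, with red ones staying near the starting background. Blocking seed formation cures cells only when division dilutes the remaining seeds until some cells inherit none.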